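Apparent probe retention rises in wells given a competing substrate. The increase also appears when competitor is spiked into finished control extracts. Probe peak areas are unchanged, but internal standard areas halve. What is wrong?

The competitor is almost certainly suppressing ionization of your internal standard, probably because the two coelute. Halving the denominator doubles the probe-to-standard ratio, which looks like retention. Reproducing it in finished extracts places the effect in the measurement, and the unchanged probe areas give no sign of a real difference in the cells.

To confirm it, inject internal standard in clean solvent with increasing competitor, including a vehicle-only spike, and monitor the competitor's own transition. You should see overlapping peaks and a dose-dependent loss of standard. If the peaks don't overlap, infuse the standard post-column while injecting the competitor stock, since its solvent, counterion or an impurity could be responsible. If vehicle alone does it, reduce the spike volume or change the solvent. If the signal falls only when you add the competitor's transition to the method, check dwell times and points across the peak.

The best fix is a stable isotope-labelled version of the probe, which should coelute with it and experience the same suppression. Carbon-13 or nitrogen-15 labels are preferable because deuterium can shift retention slightly. Otherwise, separate the competitor from both probe and standard with a shallower gradient, or try HILIC if these are polar cations eluting near the void. Diluting extracts five- to tenfold may be enough if you have signal to spare, and an extra ice-cold wash will reduce competitor carried over from the medium.

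Validate the fix with low and high probe QCs in cell extract, with and without the highest competitor level you expect, aiming for agreement within 15%. Then reinject your stored extracts. In the meantime, raw probe areas against matrix-matched calibrators give a provisional answer, provided injections were reproducible.

For future runs, plot internal standard area by treatment before calculating ratios, and recheck any earlier hits, because other competitors may have done the same thing.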